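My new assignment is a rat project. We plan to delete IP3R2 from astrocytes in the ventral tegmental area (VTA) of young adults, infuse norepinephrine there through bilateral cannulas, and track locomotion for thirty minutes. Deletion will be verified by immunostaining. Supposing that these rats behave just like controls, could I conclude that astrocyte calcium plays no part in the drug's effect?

I'd be treating the absence of a protein as the absence of a signal. When cells have a second way to generate that signal, what survives may be enough to do the job.

Mouse VTA astrocytes lacking IP3R2 can still release calcium, probably through related receptors. In slices, some 90% of somata can give a prolonged rise about a third the height of wild-type oscillations. I can only suspect this in living rats, but it could make me dismiss astrocytes wrongly.

So I need imaging first. I'll test control rat slices with 10 μM norepinephrine in TTX, since even mouse results differ inexplicably between labs, from almost every soma responding to no clear response. If controls respond, I'll compare amplitude, area and shape in deleted cells against a pre-drug baseline. If a rise persists, normal locomotion won't exclude astrocyte calcium.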